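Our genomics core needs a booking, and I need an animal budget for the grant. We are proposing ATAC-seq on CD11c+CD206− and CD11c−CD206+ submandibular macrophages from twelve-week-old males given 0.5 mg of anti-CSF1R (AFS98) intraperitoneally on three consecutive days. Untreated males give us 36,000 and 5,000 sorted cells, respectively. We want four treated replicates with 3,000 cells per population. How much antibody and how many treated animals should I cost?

Provisionally cost 72 treated mice and 108 mg of antibody, plus controls and a small pilot, but buy only the pilot supplies now. The final bill could be several times smaller, depending chiefly on CD206+ survival.

You cannot infer that survival from the subsets' shared developmental need for CSF1R, or from a fall in total macrophages, which mostly reflects the very sensitive CD11c+ cells. Experience with CD206+ cells is mixed between labs. Intravenous courses totaling 0.75–1.4 mg can leave them relatively intact, whereas 3 mg intraperitoneally can remove many. The cause is untested, and your schedule matches neither.

1. Use your sorted yields as baselines, provided those males were also about twelve weeks old.

2. Assume for now that each population retains 0.05 of its cells, the cautious end of a 0.05–0.2 planning range. That leaves 1,800 CD11c+ and 250 CD206+ cells per mouse.

3. Multiply your 3,000-cell target by a safety factor of 1.5, divide by each yield and round up. You get three and eighteen mice. Take the larger number, so four replicates need 72 mice at 1.5 mg each.

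4. Pilot your schedule and harvest day in a few AFS98 and isotype males. Calculate each retention from absolute cells per gland, since percentages shift whenever the other population shrinks.

5. Examine sections labeled for IBA1 and CD206, because poor release during digestion can look like depletion.

6. Recalculate before booking. If CD206+ retention came out at 0.7 while CD11c+ retention stayed at 0.05, you would recover 3,500 CD206+ cells per mouse. CD11c+ cells would then set the pool at three, for a total of twelve mice and 18 mg.

In the grant, avoid describing the treatment as selective until both counts and sections support it. Do not present surviving cells as an unaffected control either, because blockade may alter their gene expression.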